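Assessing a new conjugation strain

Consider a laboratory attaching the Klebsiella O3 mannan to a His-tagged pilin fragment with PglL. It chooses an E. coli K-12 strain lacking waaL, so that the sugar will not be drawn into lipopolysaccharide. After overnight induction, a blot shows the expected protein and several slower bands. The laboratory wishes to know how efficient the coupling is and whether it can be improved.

Efficiency is expressed as G/(G+U), in which G is the background-corrected signal of all glycosylated bands and U is that of unmodified carrier on an unsaturated anti-His blot. Genuine conjugate bands bind glycan-specific serum and are absent when PglL is omitted.

A high value gives no reason to alter the host. A low value should direct attention to the chromosome before the induction conditions. Although K-12 produces no O-antigen, most of its native cluster survives, and deleting waaL leaves those genes in place. In some systems they hold conjugate output to a small part of what is attainable.

Once mannan synthesis has been confirmed in a ligase-positive strain, the remedy to try is removal of the five genes from wbbH through wbbL by Lambda Red recombination. Initiation and precursor genes, including wecA, must remain.

Success with one glycan does not predict success with another, and a pathway that borrows a deleted enzyme may suffer. Parent and mutant are therefore compared with identical plasmids and induction. Purified conjugate sugar per litre is measured too, since reduced carrier expression alone can raise the fraction.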